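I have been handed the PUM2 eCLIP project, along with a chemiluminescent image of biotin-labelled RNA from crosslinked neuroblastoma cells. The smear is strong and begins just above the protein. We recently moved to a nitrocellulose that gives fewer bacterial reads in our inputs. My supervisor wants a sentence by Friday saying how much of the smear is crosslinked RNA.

Ordinarily I would write "all of it", since nitrocellulose supposedly lets free RNA through, but some products keep non-crosslinked RNA too. Fewer bacterial reads tell me only about the membrane's own contamination. It could still hold more of my sample than the old one did.

So I need pulldowns from equal cell numbers with and without UV, labelled with biotinylated cytidine, run side by side and transferred to both products. I will box the region we cut, use one unsaturated exposure and subtract local background. No-UV signal divided by UV signal then approximates the share I cannot credit to crosslinking.

Something near a tenth would be unsurprising, though the evidence for that is narrow. Above roughly a fifth I will investigate, suspecting the membrane if the control fades on the old stock, and crosslinking or recovery if both lanes are weak.

Even then, our peaks may well be sound. Before abandoning anything, I would sequence from both membranes and see whether enrichments over size-matched input agree as closely as replicates do.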